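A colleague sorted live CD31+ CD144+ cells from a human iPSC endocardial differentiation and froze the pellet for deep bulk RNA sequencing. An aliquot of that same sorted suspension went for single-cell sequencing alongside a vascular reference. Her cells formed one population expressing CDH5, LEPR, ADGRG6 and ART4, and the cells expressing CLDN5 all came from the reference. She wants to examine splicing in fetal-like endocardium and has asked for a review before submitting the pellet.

Her ordinary sort is adequate for this sample, and she should go ahead.

A CD31+ CD144+ gate misleads when it captures vascular endothelium along with endocardium, as it often does in these cultures. Bulk expression then approximates (1 − f)E + fV, with f the vascular share and E and V the endocardial and vascular levels. Such a mixture calls for live sorting of LEPR+ CLDN5− cells away from CLDN5+ cells. NPR3 would not serve as the positive marker, since it leaves valve endothelium behind.

Here the single-cell data describe the very suspension she froze, and they show no vascular population. The reference demonstrates that CLDN5 was detectable, while several genes support the endocardial identity of her cells. With f effectively zero, the bulk measurement reduces to E. Preparing a new harvest for extra sorting would cost time and cells to fix a problem that this pellet does not have.

The remaining work is routine.

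1. File the plots for the viability, singlet and CD31/CD144 gates with the single-cell results, so that the sample's composition is documented.
2. Add lysis buffer directly to the frozen pellet, which limits degradation during thawing.
3. Extract the RNA with a DNase treatment, because genomic DNA can resemble retained introns.
4. Measure RNA concentration and integrity, since degraded material gives uneven coverage along transcripts.
5. Prepare stranded libraries and obtain paired-end reads at a depth suitable for splice junctions.
6. Align with a splice-aware program and analyze the data as usual, without any correction for vascular content.

Her description of the material as fetal-like endocardium fits the evidence, although a specific claim of valve identity would need comparison with primary valve cells. Future differentiations should have their own composition measured, because it can vary between batches. This pellet can be submitted as it stands.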